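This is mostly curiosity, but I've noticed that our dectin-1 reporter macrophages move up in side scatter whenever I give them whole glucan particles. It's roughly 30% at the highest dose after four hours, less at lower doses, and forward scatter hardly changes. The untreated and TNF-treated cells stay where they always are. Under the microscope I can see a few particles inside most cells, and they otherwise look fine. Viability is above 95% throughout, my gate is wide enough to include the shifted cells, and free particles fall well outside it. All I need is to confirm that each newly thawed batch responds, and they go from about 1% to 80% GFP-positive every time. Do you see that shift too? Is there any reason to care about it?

That shift is expected, and there's no reason to worry about it for your batch check. Ingested glucan particles make the cells more optically complex, which raises side scatter without much change in forward scatter. The dose dependence, the particles visible inside and the lack of a shift with TNF all fit ordinary phagocytosis.

With viability above 95%, a gate that keeps the shifted cells and a consistent rise from 1% to 80% GFP-positive, your batches are responding well. Just save that wide gate in your template so nobody later trims off the cells that ate the most, and carry on.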